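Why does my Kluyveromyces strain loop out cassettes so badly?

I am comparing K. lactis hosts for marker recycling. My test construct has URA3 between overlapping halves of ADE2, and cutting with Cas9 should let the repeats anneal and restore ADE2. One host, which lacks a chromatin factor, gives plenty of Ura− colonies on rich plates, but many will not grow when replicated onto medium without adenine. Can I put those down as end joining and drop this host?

**Best answer:** You could be rejecting a host that makes exactly the deletion you want. Correctly annealed clones can fail on a selective replica, so anything up to your entire Ura− Ade− class might be miscounted. The evidence is sparse, comes from another yeast and leaves the cause open, so check your own clones.

Take 10–20 double negatives per host from the rich plates and sequence the locus, with parental and Ade+ controls. Whole ADE2 without the insert means annealing. Call end joining only if you read such a junction, and leave blank PCRs unresolved.

If f is the annealed fraction of those tested, your loop-out frequency is (Ura− Ade+ + f × Ura− Ade−) / all colonies. Correct for the no-cut background and put a binomial interval on f. If none are annealed, keep your original counts.

To see whether the host is merely slow, run a junction qPCR time course scaled to each host's late value. Compare it with qPCR across the cut site against an uncut locus, since Cas9 might be cutting later. Judge survival, speed and sequence separately.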